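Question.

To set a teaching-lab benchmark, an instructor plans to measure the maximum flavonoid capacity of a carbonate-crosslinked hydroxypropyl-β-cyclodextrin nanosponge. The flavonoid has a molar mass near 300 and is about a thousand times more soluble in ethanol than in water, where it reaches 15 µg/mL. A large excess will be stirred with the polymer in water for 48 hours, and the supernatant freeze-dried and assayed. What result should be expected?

Model answer. The design assumes that an excess of solid guest will saturate the host. But surplus solid cannot raise the concentration of free guest beyond its solubility, and an insoluble host probably takes up only what has dissolved. A plateau may therefore reflect the liquid's limit while the host still has space.

Here the network sees only about 15 µg/mL of free flavonoid, however much is added. Loaded particles that sink are also left out of the product. Expect a low figure, perhaps a few percent, which the class would mistake for the polymer's maximum capacity.

The same kind of carrier can hold around ten times more when soaked in a concentrated ethanol solution and filtered off, even though ethanol weakens inclusion. The exact gain must be measured for this flavonoid. The instructor should verify that the polymer tolerates absolute ethanol, then stir 5 mg/mL carrier with 10 mg/mL flavonoid for 48 hours in the dark. The filtered solid should dry for three days at 25 °C before extraction and UV assay. Water and 50% ethanol batches should be recovered in the same way, and each benchmark reported with its solvent, as 100 × drug mass / carrier mass.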